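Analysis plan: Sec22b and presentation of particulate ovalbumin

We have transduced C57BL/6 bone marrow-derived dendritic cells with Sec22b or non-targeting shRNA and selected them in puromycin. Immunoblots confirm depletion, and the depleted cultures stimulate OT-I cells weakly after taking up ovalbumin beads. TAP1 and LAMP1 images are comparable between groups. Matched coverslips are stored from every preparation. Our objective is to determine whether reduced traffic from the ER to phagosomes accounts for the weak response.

We will first plot mean insulin-regulated aminopeptidase (IRAP) and syntaxin 6 intensities against residual Sec22b in individual co-stained cells, using identically acquired, unsaturated confocal stacks. Knockdown can almost erase the storage endosomes carrying these markers while sparing TAP1 and LAMP1. Because IRAP deficiency itself accelerates phagosome maturation and reduces cross-presentation, we will withhold attribution to ER traffic if both markers fall alongside Sec22b. Normal staining for both would make this alternative unlikely. Since the loss is known from only one hairpin, we will test whether shRNA-resistant Sec22b restores endosomes and presentation.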